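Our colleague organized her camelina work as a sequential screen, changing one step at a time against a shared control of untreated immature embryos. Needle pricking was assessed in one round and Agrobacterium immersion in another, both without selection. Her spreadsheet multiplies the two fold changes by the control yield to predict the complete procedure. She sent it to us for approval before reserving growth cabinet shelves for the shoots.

The reservation should wait, because no embryo in this screen received the procedure being predicted. Inoculation tends to leave unpricked camelina embryos unchanged, so the spreadsheet will assign it a factor near one. After pricking, however, that factor can be two or more. Multiplying separate effects could leave over half the shoots without shelf space, and an allowance for infection losses would widen the gap.

She should add a round in which embryos are pricked and immediately inoculated, with untreated and single-treatment controls grown at the same time. Each group needs at least three dishes of 20, with 150 mg/L Timentin and no hygromycin. Ten-week shoots per starting embryo, calculated dish by dish, will show whether inoculation contributes more after wounding. Shelf demand then follows from the planned embryo number times the combined yield.

This response is not well established across lines, which is another reason to measure it herself. Including pricked embryos given a mock inoculation would reveal whether the bacteria or the accompanying handling and media are responsible.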